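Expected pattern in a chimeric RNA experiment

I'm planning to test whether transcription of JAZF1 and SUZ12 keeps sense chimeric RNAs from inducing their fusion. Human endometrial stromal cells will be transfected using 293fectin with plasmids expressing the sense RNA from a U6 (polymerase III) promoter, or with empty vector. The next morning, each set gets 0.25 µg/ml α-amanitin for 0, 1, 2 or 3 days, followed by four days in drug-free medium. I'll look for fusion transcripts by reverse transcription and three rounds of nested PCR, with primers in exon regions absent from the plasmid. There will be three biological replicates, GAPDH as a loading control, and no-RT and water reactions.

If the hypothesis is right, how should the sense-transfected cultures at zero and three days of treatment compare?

Your PCR reports any cDNA joining the two primer sites, so the first thing to consider is what else could supply one. The plasmid and its RNA lack those sites, which excludes direct amplification. However, normal endometrial stromal cells can make a little JAZF1-SUZ12 RNA without a rearrangement, attributed to trans-splicing, and three nested rounds could pick it up. To obscure your comparison, it would have to appear regularly without the sense RNA. It is scarce and depends on cell state, so I wouldn't expect that as the default, and your empty-vector series tests it directly, including any induction by drug stress. If the sense RNA does nothing, the two series will look alike.

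The other concern is that α-amanitin could hide the signal, since the fusion transcript itself needs polymerase II. Inhibition outlasts washout because the polymerase must be replaced, but four drug-free days should allow surviving cells to recover from this low dose. Uptake is slow, which favours an effect at the longer exposures. Polymerase III is far less sensitive, so U6 should keep supplying the sense RNA while the parental genes are suppressed. Recovery would have to fail substantially to defeat such a sensitive assay, and poor RNA yield and weak GAPDH would probably warn you.

If your hypothesis is right, the sense-transfected cultures should show no fusion band at zero days and a band after three days of treatment plus recovery, with empty-vector, no-RT and water reactions negative. Read this as presence or absence, because band intensity after three rounds says little about abundance, and sequence the product to confirm the junction. That pattern would support polymerase II transcription blocking induction by the sense RNA, although a global inhibitor cannot single out these two genes, and showing a DNA rearrangement would require a genomic breakpoint.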